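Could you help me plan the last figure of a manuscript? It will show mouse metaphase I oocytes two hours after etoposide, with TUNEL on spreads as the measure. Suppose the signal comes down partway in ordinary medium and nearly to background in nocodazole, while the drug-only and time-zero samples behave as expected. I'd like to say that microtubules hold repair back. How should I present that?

That pattern would not support your claim. It is what TUNEL does when these oocytes recover in nocodazole with much of their damage still present, and well-behaved drug-only and time-zero samples cannot exclude it. Describe any such low values as probable under-detection.

Base the figure on comet assays of undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Plot (recovered − undamaged)/(freshly damaged − undamaged) for every replicate. Unless those comets show less damage remaining in nocodazole, leave the claim out of the manuscript.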